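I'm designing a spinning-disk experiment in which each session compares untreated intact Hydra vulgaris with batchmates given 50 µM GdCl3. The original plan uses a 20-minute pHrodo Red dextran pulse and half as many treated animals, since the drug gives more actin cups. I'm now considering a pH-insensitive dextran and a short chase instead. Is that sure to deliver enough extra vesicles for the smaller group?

No. Your original plan risks a shortage, because gadolinium can multiply Hydra's cups without detectably adding pHrodo-labeled vesicles. Your change is worth testing, but the cause is unsettled. It could reveal vesicles that are too young or insufficiently acidic, whereas it would not rescue cups that abort. Run a pilot in which the drug acts first, then pulse both groups and count vesicles after washing and after the chase. Until that shows a gain you can repeat, size both groups equally from the vesicle yield of untreated animals.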